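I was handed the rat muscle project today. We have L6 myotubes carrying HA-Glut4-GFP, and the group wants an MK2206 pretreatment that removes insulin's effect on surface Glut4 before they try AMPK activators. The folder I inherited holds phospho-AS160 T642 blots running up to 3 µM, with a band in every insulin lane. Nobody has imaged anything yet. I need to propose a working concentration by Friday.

My instinct is to push until the band goes, but that risks overdosing. In adipocytes, MK2206 can stop translocation with plenty of T642 phosphorylation left. Reports are mixed, and this is muscle, so I must compare both readouts myself.

I'll titrate against surface HA/GFP in unpermeabilized myotubes, with and without insulin, and take the lowest dose leaving at most 10% of the insulin-induced rise seen with vehicle. Then I'll express drug-resistant Akt2-W80A. If it restores translocation at that dose, I can attribute the block to Akt, whatever band remains.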